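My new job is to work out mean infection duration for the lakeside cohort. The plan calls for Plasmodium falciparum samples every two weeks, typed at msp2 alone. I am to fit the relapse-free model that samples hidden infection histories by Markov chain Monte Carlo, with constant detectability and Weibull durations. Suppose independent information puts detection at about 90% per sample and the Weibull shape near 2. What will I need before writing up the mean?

One locus and inferred histories make me think of the trouble with Plasmodium vivax. In simulated vivax cohorts, the version of this model with a constant relapse rate makes blood infections too short and brings relapses too soon. With that parasite, I would have to simulate known durations and refit before interpreting anything.

But I am dealing with falciparum, which has no dormant liver stage, and my model contains no relapses. That alone doesn't finish the argument, because the relapse-free version also runs short when detection is poor or when durations vary widely, meaning a small Weibull shape.

Neither applies to me. About nine in ten samples will reveal a genotype that is present, and a shape near 2 means a standard deviation of only about half the mean. With good detection and that modest spread, the relapse-free model recovers simulated falciparum durations.

So this job needs only the ordinary analysis. I will run the fit and write up the posterior mean duration with its 95% credible interval.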